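Pyrophosphate exchange is meant to identify which amino acid an enzyme activates. Its signal, however, arises from the reverse reaction. An enzyme that works well can appear dead, probably because it scarcely runs backwards, and needs a forward-only assay.

Cell assays for α-synuclein seeds have a comparable gap. Seeds must generate visible aggregates inside dividing cells, and some authentic ones never register, possibly being too slow. In each case, the method selects a narrower class than the investigator intends.

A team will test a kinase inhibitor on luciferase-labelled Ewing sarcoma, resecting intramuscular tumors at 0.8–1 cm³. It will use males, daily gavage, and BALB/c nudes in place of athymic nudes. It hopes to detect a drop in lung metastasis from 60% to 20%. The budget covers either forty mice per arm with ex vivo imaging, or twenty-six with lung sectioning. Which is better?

Imaging narrows the class from all metastases to large ones, as exchange narrows it to reversible enzymes. The new strain can carry metastases about as often as the old, yet keep them all below detection, probably because, like the sluggish seeds, they enlarge slowly. Forty dark lungs per arm would say nothing about the inhibitor.

Choose sectioning. About 23 evaluable mice per arm gives 80% power at two-sided 5% significance. Since laboratories disagree about the strain effect, first image and section about ten untreated animals, and adjust the group size to their histological incidence.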